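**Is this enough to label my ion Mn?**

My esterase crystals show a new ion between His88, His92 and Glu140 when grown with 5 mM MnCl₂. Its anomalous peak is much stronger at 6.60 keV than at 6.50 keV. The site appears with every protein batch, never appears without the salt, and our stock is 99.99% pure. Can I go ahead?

You have shown that manganese is present, but it could still be the minority occupant. Stray zinc generally binds His/carboxylate sites more tightly and can be there even when filling depends on MnCl₂. Repeat batches can repeat the contamination, and the bottle's purity says nothing about your tubes or protein. Even an empty site with dilute zinc alone would not settle it.

Take fluorescence spectra at about 12 keV from crystals grown with and without the salt. Scan the edges of manganese, zinc and anything else you see. On a single crystal, at low dose, repeat your two energies and add 9.60 and 9.70 keV for zinc, plus a pair for each other candidate.

Make anomalous maps with matching phases and resolution. Since σ heights depend on noise, divide each site peak by the mean peak of well-ordered sulfurs, then multiply by sulfur's f″ (0.8 near the Mn edge, 0.4 near Zn).

An increase from 9.60 to 9.70 keV means zinc shares the site. A peak alone does not, because manganese scatters there too. Until you have that pair, label it provisionally.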